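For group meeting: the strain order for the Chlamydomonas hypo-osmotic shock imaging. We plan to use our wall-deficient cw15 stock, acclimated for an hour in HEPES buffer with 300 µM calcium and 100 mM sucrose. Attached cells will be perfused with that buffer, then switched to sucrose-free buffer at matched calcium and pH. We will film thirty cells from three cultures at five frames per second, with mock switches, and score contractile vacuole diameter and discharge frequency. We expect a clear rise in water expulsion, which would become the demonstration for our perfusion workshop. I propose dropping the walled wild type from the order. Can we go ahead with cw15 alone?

What must be true for this demonstration to work? Removing sucrose must increase water entry, and the vacuoles must visibly pump that water out. Does either step need a wall? Water entry follows the gradient across the plasma membrane, which grows by about 100 mOsm here. Wall-deficient cells have working contractile vacuoles and depend on them to survive in ordinary dilute medium. So I expect them to pump harder after the switch.

Could losing the wall alter how the shock is sensed? It could change mechanical signalling, and I would want a walled comparison if you were recording calcium transients. But you are recording water expulsion itself. A cell that holds its volume has to expel the extra water, whatever signal it uses.

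Might the cells burst instead? A few fragile ones may. However, cw15 grows routinely without osmotic support, and this step is moderate. Calcium and pH stay constant, which removes two other sources of stress. Could the starting buffer stop the vacuoles altogether? I expect 100 mM sucrose to slow them, and a slow baseline makes the rise easier to see.

Will the recording capture it? Vacuole cycles take on the order of ten to tens of seconds, so five frames per second is ample. The vacuoles are small, but diameter and frequency together will catch a change in either size or rate. Could flow mimic the response or dislodge cells? The mock switches would expose both problems. Thirty cells across three cultures should be enough for a large change measured within each cell.

What would the wild type add? It would show whether the size and timing of the response generalise to walled cells. A perfusion workshop does not need that claim. I am fairly confident you will see a clear rise, so go ahead with cw15 alone and drop the wild type from the order.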